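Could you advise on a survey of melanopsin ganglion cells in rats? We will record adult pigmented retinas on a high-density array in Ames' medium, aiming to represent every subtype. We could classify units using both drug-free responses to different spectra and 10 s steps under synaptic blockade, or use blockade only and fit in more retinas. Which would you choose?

Consider what a cell must do to be counted under blockade: sense light, and then fire with no assistance. When a signal depends on two accomplishments, failing the second looks like failing the first. Mapping translation obstacles by their stalled ribosomes misses some sites in this way, probably because the ribosomes detach before detection.

In mice, blockade can recover only around a third of putative melanopsin cells, probably because currents outside the M1 type are mostly too weak. Even the mouse findings are inconsistent across labs, so for rats this is a suspicion. If it holds, extra retinas would just repeat the bias.

I would use both, and check in a pilot. Match melanopsin-high and melanopsin-low spectra for rat cone opsins, with both saturating rods, and confirm that useful melanopsin contrast remains. Interleave 10 s steps before the drugs, requiring extra late firing without a similar onset increase. An undercount should show up as units passing only this comparison. Accept either kind of pass as putative.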